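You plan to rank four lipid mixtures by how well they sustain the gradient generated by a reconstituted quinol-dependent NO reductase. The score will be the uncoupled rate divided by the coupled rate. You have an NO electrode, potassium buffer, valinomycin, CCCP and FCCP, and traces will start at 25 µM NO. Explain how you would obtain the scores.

**Model answer.** The score relies on an additive removing one restraint and changing nothing else. Any second action on the measured process is silently included. For example, the calcium chelator BAPTA-AM can stall general cellular degradation, exaggerating calcium's specific role in clearing mitochondria.

Here, valinomycin can inhibit the reductase while relieving its opposing voltage. Scores would fall, so a suitable mixture could be rejected as leaky.

I would therefore test each ionophore against solvent on detergent-solubilised enzyme, where only direct effects remain. I would uncouple fresh liposomes with a non-inhibitory protonophore alone, initially 10 µM CCCP. High NO can depress uncoupled rates disproportionately, so I would record separate coupled and uncoupled traces and calculate every score at one NO concentration within 5–10 µM.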